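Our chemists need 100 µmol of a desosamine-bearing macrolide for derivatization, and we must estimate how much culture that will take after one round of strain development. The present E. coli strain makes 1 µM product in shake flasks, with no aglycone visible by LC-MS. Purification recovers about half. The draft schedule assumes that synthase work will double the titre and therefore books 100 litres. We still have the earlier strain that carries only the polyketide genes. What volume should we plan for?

The volume is V = N/(yG), where N is the amount required, y is purification yield and G is glycoside concentration. Today that means 200 litres. The booking depends on how far G can move.

Call the aglycone concentration made without sugar genes B. Installing those genes changes total output to RB, of which a fraction f carries sugar. Then G = fRB, and residual aglycone is U = (1 − f)RB. Adding these gives

R = (G + U)/B.

An undetectable U tells you that f is nearly one, whatever R may be. The draft tacitly sets R to one as well. Yet the sugar pathway can depress output by well over tenfold without leaving any aglycone behind, and better sugar supply can restore much of that loss.

First, therefore, measure B, G and U in matched cultures, in molar units. Use separate calibrations and recovery checks, since desosamine changes both ionization and partitioning. If R is near one, the draft is reasonable. If R is small, 1/R suggests the available room, though it cannot serve as a forecast.

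For a small R, begin by inactivating rmlC, wecDE and vioAB where present. They consume TDP-4-keto-6-deoxy-D-glucose, whose producers, rmlA and rmlB, must stay. If G rose tenfold, V would fall to 20 litres.

A saturated detector would inflate V, so inject the usual dilution and further tenfold and hundredfold dilutions. Span 0.5 to 30 times the parent titre, extending to 100 times for stacked changes.

Next, test additional sugar gene copies in the deletion host, without assuming that lighter expression would help. Then add the smaller synthase gains from a tuned editing thioesterase and, if they were replaced, native docking domains. Compare each construct with its parent in biological triplicate, select on G and recompute R.

The mechanism is unknown, and support comes largely from one pathway in flasks. Book the volume from G measured in your intended vessel.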